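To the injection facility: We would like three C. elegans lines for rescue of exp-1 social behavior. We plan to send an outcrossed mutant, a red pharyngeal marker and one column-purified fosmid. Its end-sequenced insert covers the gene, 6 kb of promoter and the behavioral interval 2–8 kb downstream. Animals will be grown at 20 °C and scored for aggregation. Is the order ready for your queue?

Thanks for the details. We paused over the insert, which seems to have been chosen to enclose a mapped regulatory site. Such a site marks where strains differ. The full stretch needed for proper expression can be much larger, since sequence that doesn't vary leaves no signal in mapping.

For exp-1, a single fosmid like yours should not be expected to restore aggregation, even though a short fragment restores defecation. You could receive healthy, fluorescent lines that appear to argue against the correct gene. The reason is unsettled, and may involve distant enhancers or silencing.

Please amend the order to reach well beyond the interval. Send two overlapping fosmids spanning about 70 kb, with 26 kb upstream and 40 kb downstream. That span is sufficient, though not known to be minimal. We'll co-inject them at about 10 ng/µL each with your marker, so that they can recombine in the array.

Also order each fosmid alone, the compact 8 kb fragment and marker alone. Allow at least three lines per mixture and three assays per line, scoring aggregation separately from defecation. Once the pair rescues, send us versions shortened at each end, and one with exp-1 disrupted to exclude the other genes on the clones.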